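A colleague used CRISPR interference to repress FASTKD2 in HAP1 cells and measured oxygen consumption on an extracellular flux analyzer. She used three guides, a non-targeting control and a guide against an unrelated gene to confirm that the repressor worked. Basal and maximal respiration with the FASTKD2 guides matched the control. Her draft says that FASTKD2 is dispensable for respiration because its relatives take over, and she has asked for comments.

The draft first needs evidence that there was any FASTKD2 to repress. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein, and three guides against a silent gene would agree perfectly. Laboratories differ on this, so she must test her own stock.

She should assay all six FASTK members in the parental cells by RT-PCR and immunoblot. An expressing line, such as 143B for FASTKD2, belongs alongside so that a failed assay cannot pass for absence. The blots should cover whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

If FASTKD2 is missing, the unchanged respiration says nothing about losing it. She should repeat the repression in an expressing line, or introduce FASTKD2 and compare with empty vector.

If it is present, she should confirm its depletion and reblot the family and the RNA processing factors, since removing one member can lower or raise another. A rising relative would be a candidate for compensation, which she could test by repressing the two genes separately and together.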